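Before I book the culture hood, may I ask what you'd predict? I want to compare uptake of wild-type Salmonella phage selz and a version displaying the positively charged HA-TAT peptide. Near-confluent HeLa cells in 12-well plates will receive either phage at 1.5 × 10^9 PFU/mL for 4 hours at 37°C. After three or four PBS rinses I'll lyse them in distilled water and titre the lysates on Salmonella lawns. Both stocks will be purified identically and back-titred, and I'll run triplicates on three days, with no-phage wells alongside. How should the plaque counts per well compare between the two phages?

Let's start with where wash, lyse and plate comes from. It is essentially the bacterial invasion assay, which relies on outside organisms being removed or killed, and inside ones surviving to be counted. We have no equivalent of gentamicin here, so we should check both assumptions for these particles.

Does rinsing remove outside phage? It handles free particles well, but TAT binds cell-surface heparan sulphate, and a particle carrying several copies can hold on through PBS. Some of our HA-TAT plaques will therefore probably come from the surface, possibly a substantial share. For that to explain the entire difference, though, the extra bound phage would have to stay outside for four hours at 37°C. Heparan sulphate binding is itself the first step in TAT-mediated entry, and HeLa cells endocytose such cargo over minutes to hours. So we expect sticking to inflate apparent uptake, with real entry increasing too. Both raise the count.

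Does the phage stay countable? Tailed phages generally tolerate the modest osmotic step from saline to water. Some will be inactivated in acidic endosomes or remain attached to debris, but the variant would need to suffer many times more loss than wild type to erase its advantage. That seems unlikely over this incubation, and back-titring already accounts for differences in plating efficiency. With no bacteria in the wells, neither phage can multiply.

So we predict clearly more plaques per well with HA-TAT, roughly several-fold to a few tens of times the wild-type count. Wild type should give a low but measurable count, both should be a small fraction of the input, and the no-phage wells should give none. Go ahead and book the hood, and plate several tenfold dilutions. We should report the result as cell-associated infectious phage; if we want the internalised share, a parallel 4°C plate or a heparin wash will help estimate it.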